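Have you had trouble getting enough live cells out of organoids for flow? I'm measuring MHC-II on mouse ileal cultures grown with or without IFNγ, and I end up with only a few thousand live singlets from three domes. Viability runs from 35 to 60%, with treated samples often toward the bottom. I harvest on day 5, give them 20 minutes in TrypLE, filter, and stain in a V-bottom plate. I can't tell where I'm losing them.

My best bet is that 20 minutes in TrypLE is killing cells already stressed by IFNγ. Count with trypan blue after digestion, filtering and staining to locate the loss.

- If they're dead after digestion, remove Matrigel with cold PBS/EDTA first, then try 8 to 12 minutes at 37°C with 10 µM Y-27632, pipetting every few minutes.
- If they disappear at filtering, suspect clumps. Add DNase I (100 µg/mL, with magnesium, without EDTA) beforehand and rinse the strainer.
- If they disappear during staining, minimize washes, include 2% FBS and spin at 400 g for five minutes.

Precoat tubes and tips with BSA, since fragments stick. If you add IFNγ at plating, try waiting until the next day, since even low doses can kill freshly broken fragments and leave fewer organoids to harvest. If yields stay low, pool six domes and harvest on day 3 or 4, before dead cells accumulate, after just 24 hours of IFNγ.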